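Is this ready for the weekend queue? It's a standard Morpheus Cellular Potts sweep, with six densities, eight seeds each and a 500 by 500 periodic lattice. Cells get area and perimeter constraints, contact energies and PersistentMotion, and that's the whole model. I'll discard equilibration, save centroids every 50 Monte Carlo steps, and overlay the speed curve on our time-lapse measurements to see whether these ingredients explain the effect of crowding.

The sampling is sensible, but you are reducing each object to a point without anything ensuring that it remains one object. An average position exists even for a scattered cloud. If movement starts to happen by disintegration, a record of averages will go on looking normal.

Your cells are pixels sharing an identity, and the penalties make breaking up costly at most, without forbidding it. With PersistentMotion pushing them, they can fragment and pass through one another. This probably accounts for speed rising with density in some models of this kind. How much it affects your parameters has to be measured, but the likely error is excessive speed at the crowded end, and perhaps a convincing match to the microscope for the wrong reason.

Enforcing connectivity can reverse that trend, so extend the job before submitting it. Save cell identity images, and watch a dense run with the cells in separate colours. Count the connected regions of each cell, treating one that wraps around the lattice edge as whole, and plot the fragmented fraction at all six densities. Queue a duplicate sweep that differs only by ConnectivityConstraint, including some isolated cells to see whether rejected moves make recalibration necessary. Calculate persistence time in both sweeps, since speed climbing alone is a warning. If a speed-up goes away when fragmentation does, regard it as an artefact and compare only the constrained sweep with your measurements.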